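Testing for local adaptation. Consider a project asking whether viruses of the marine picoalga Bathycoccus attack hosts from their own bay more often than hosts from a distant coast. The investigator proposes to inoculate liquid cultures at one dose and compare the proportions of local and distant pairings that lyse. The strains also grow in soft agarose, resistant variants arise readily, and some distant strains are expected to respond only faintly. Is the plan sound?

The faintly responding strains deserve attention, because their negatives could decide the comparison. In the related alga Ostreococcus tauri with its type 2 viruses, weakly susceptible strains can clear in soft agarose while showing no lysis in liquid. Liquid screening can miss up to about half of their plate positives, and the cause is unknown. Bathycoccus may differ in both the size and the direction of any gap, but missed positives among distant hosts could imitate local adaptation.

The plan therefore needs a check. Add plates for weak responders and for the negatives on which the comparison rests, from both coasts. Isolation hosts alone will not serve, since the formats can agree on them while differing elsewhere. Using the same lysates, starter cultures, light and temperature, spot 3 µl in duplicate on cells in 0.15% agarose and score at 7 days. Report each format separately with its dose.

If this subset agrees, keep the cheaper assay. If it disagrees reproducibly, test the whole panel both ways and assess local adaptation separately in each.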